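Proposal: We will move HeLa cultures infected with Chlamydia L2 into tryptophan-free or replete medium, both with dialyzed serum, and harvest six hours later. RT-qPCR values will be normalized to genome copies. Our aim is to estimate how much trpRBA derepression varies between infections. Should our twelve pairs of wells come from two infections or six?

Review: Slower growth could distort transcript comparisons, but genome normalization accounts for bacterial numbers. I also paused over the reliance on one customary treatment strength, since a stimulus sufficient for one response can miss another with a higher threshold. This medium can induce trpRBA without causing polarity, the loss of downstream transcript, in ytgCR. A negative polarity result would therefore require harsher treatment, such as indolmycin, and its own positive control.

That trap needs a second, more demanding response, and you have none. Your target is trpRBA itself, which withdrawal can induce about 100-fold within six hours.

Keep the medium and timing as proposed. Use six independent infections with two pairs each, average the pairs within each infection, and report the spread of the six log fold changes.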